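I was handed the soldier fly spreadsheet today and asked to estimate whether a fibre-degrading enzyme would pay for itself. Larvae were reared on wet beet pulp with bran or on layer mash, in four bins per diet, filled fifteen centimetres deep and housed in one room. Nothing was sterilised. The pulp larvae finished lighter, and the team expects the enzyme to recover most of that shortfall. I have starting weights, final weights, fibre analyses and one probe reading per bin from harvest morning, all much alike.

What catches my eye is that fifteen centimetres of wet, microbially active feed was probed only on the last morning. The pulp could have heated early and subsided while the mash warmed late with its growing larvae. A gap of 20 °C along the way would be invisible in this file. The enzyme budget assumes that fibre caused the shortfall, and for now heat is also possible.

First I need a rerun with core temperature recorded in every bin, at least daily from setup. Everything else depends on that record. I'll take pH and edge readings on the same round and note where the larvae sit, since they may be sheltering along the walls.

I'll also weigh a sample each day, calculate percent daily growth as 100 × ln(today's weight / last weight) / days elapsed, and count survivors at the end. With growth, pH and temperature on one time axis, I can compare the height, timing and length of the peaks and see whether growth faltered during or after them. I'll test diet by time with the bin as my repeated unit. Published lethal air temperatures aren't core limits, so I'll tally time above several cutoffs, say 37, 40 and 44 °C.

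If the curves track each other, fibre becomes a better bet and an enzyme pilot makes sense. If only the pulp runs hot, putting temperature into a regression won't reliably untangle it from diet. I could report only their combined effect.

In that case I'll rear both diets with and without cooling, keeping ration, moisture and density fixed, and check that the cooled bins really follow the same curve. If the gap shrinks, heat is implicated. I have no sound figure for how much weight overheating costs, so this has to be measured. Whatever gap remains is what I'd test the enzyme against.

Today I'll tell the team that the payback estimate must wait for those temperature records.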